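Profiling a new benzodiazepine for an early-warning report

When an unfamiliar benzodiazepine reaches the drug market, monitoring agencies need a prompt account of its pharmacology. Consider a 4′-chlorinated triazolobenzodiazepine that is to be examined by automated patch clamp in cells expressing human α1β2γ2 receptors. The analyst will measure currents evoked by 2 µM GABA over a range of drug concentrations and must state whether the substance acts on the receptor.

A level curve cannot settle the question. Some 4′-halogenated benzodiazepines produce one, yet depress the current by about 25–40% when flumazenil accompanies them. An apparently inactive substance is therefore tested from 0.96 to 3000 nM, with and without 3000 nM flumazenil, in a minimum of four independent experiments. Each arm is normalised to matched vehicle, and the sign to seek is current below the GABA-plus-flumazenil baseline. Cancellation between opposing actions remains only a hypothesis. If a drop is confirmed, the alert should read "inhibition in the presence of flumazenil".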